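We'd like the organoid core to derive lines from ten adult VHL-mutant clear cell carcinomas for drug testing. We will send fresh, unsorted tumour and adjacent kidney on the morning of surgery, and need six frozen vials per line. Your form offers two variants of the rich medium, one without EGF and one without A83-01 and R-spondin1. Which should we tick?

Both options try to remove unwanted cells by withholding something. That works only if the wanted cells miss it less, which their mutations can suggest but cannot establish.

Your tumours' genetics favour the first option, because VHL loss induces autocrine EGFR ligands. In practice, nearly all these cancers still require added EGF, and you would probably lose most of your lines. They do form organoids without A83-01 and R-spondin1, whereas normal kidney suffers from losing either. We don't know why.

Please tick the second, which keeps EGF at 50 ng/mL. We'll use it from the first plating, and run your first few tumour and kidney pairs through a two-week panel withdrawing one factor at a time, to see whether the difference holds for your samples. The advantage is inferred from separate cultures, so send us each VHL variant too, and we'll check that its allele fraction isn't falling before we freeze.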